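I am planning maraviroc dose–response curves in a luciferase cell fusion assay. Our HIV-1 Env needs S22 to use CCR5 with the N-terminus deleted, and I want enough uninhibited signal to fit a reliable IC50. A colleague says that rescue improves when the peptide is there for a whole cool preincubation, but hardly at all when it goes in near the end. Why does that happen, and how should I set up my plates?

The mechanism is not settled. Env might load the peptide slowly, or peptide-bound Env might need hours to engage the truncated receptor. The effect itself is clear for at least one Env: peptide throughout the hold increases fusion severalfold, while peptide for the last 30 minutes is roughly equivalent to omitting the hold. Letting cells sit together in the cool is not enough.

Pretreat the targets with your maraviroc dilutions and maintain those concentrations throughout. Add 200 μM S22 when the Env cells go in, hold for 2 h at 27°C, and finish with 2 h at 37°C. The antagonist should go first because receptor engagement during a hold can make fusion harder to inhibit afterward.

Before using a full dilution series, compare this schedule with direct 37°C incubation, using 200 μM S22 and no-peptide wells in each. Any IC50 you obtain will belong to its schedule, so do not present one from the hold as potency at body temperature.

If the hold clearly widens your peptide-dependent signal, use it for every curve. If it does not, run them all directly at 37°C.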